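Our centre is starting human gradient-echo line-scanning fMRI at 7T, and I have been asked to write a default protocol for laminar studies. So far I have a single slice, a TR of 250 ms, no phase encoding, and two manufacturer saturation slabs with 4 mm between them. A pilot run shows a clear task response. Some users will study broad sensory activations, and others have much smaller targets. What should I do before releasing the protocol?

Establish the line width by imaging it. A task response does not show where the signal originates, and the soft borders of manufacturer slabs can pass a strip much broader than their separation. A +4 mm gap yields roughly 7–9 mm on some installations, while others get there only with overlapping slabs. The reasons are unsettled, so do not borrow another site's setting.

Run the protocol with phase encoding, once unsaturated and then at decreasing gaps from +4 or +5 mm. Slabs of thickness T go at ±(T + G)/2 for signed gap G. From the mean of about ten cross-line profiles, obtain the half-maximum width, retained centre signal and share of signal outside the intended line. Move into overlap only while sufficient centre signal survives, since even a positive gap can cost about a third. Adopt the tightest setting whose temporal SNR is acceptable.

Expect 6–9 mm, which suits broad activation in flat cortex. Users needing about 4 mm will require custom thin, sharp inner bands with thick outer bands. Have everyone check width, centring and residual fat each session.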